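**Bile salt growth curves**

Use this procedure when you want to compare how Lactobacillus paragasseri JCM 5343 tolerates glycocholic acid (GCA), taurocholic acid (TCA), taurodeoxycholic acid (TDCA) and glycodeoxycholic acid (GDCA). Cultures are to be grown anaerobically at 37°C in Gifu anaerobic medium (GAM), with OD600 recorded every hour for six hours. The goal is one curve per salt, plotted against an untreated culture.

1. **Plan for 0.05% GDCA and 0.1% of each other salt.** These doses allow a six-hour time course with this strain. Using 0.1% throughout looks fairer, but that much GDCA can gradually solidify GAM, spoiling mixing and sampling. The evidence is informal and the cause undetermined. TDCA works at 0.1% despite being closely related.

2. **Prepare pilot tubes.** Make GAM with 0, 0.05% and 0.1% GDCA, and with each remaining salt at 0.1%. Set up one tube of each without cells and one at assay density. Use your actual reagents, because other lots may not behave alike.

3. **Incubate anaerobically at 37°C and tilt hourly for six hours.** The change is gradual, so a tube that pours when fresh has not yet passed. If only tubes with cells thicken, repeat this step for any strain you add later.

4. **Fix the GDCA dose.** Use 0.1% if it stayed fluid, since equal doses are easier to compare. Use 0.05% if only the higher dose thickened. If both thickened, test a lower dose or go to step 7.

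5. **Run the curves and inspect the cultures.** They should still flow and pipette normally at the final reading. Look for precipitate as well, because it adds to OD600 and this strain produces it on TDCA agar.

6. **Write the concentration beside every curve.** Readers will otherwise assume equal doses, and may take good growth in half-strength GDCA for greater tolerance.

7. **Change to plates if the dose you need thickens.** Inoculate MRS agar containing 0, 0.1%, 0.25%, 0.5% and 0.75% bile salt, and incubate anaerobically at 37°C for five days. This gives an endpoint without a time course, and about 0.25% GDCA should stop this strain. Provided the control grows and every plate scores clearly, report the lowest concentration that prevents growth.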